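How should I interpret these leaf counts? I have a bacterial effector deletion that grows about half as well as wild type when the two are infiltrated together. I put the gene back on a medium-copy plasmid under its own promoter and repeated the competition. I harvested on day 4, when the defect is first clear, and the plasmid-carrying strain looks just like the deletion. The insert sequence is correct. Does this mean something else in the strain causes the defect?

You can't tell yet. Plasmid rescue can lag well behind the defect, even with the native promoter. It may be undetectable during rapid growth, absent or partial as numbers level off, and apparently complete only late in the plateau.

Repeat with a harvest in each of those phases, chosen from your wild-type growth curve. Days 4, 7 and 14 are a starting point in bean. Commit to the last as your primary endpoint. Compete the deletion and the complemented strain separately against wild type at 1:1, with at least three replicates per harvest in each of three experiments. Include an empty-vector control and check plasmid retention.

Divide each leaf's test/wild-type ratio by the inoculum ratio to get the competitive index (CI), then analyze log CI with confidence intervals. Provided the deletion is still attenuated, a complemented CI significantly above it indicates rescue. That rescue is partial if the CI remains below 1, and plausibly full if it is indistinguishable from 1.

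The evidence on timing is narrow, so let your own time course decide.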